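A virologist would naturally assume that untreated virus in a refrigerator remains native. Yet the fusion protein of respiratory syncytial virus refolds by itself, and its initial shape can largely disappear in days. An antibody specific for that shape then finds little, however much was present at harvest.

A crystallographer similarly expects a crystal to contain the compound that was dissolved. Over weeks in ethanol and water, however, an aromatic trifluoromethyl group may turn into an acid group. This seems unusual, and its mechanism is unsettled. In each field, a period regarded as storage is really reaction time.

Worked case.

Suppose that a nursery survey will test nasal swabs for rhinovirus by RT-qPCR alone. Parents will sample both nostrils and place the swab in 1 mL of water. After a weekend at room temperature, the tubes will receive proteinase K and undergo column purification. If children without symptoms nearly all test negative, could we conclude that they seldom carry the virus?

The weekend is another stretch in which nothing restrains the specimen's chemistry, so what was collected may be depleted before anyone looks. Viral RNA is now the vulnerable form, and nasal RNases are the suspected agent. Light infections could slip below detection, making silent carriage look rare. Because this attack would come from separate proteins, a protease might prevent it, which would help neither earlier case.

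For SARS-CoV-2, swabbing into water that already contains proteinase K appears to preserve RNA for three days unrefrigerated, probably by destroying RNases. The dilute enzyme itself lasts at least two weeks at room temperature. Rhinovirus needs its own check. Spike pooled nasal fluid near the detection limit, and compare tubes prefilled at 0.4 mg/mL with tubes dosed after zero, one and three days. Heat them closed at 37°C and then 75°C for 30 minutes each, validating inactivation separately. If prefilling protects, its quantification cycle should stay level, and those are the tubes to give parents.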